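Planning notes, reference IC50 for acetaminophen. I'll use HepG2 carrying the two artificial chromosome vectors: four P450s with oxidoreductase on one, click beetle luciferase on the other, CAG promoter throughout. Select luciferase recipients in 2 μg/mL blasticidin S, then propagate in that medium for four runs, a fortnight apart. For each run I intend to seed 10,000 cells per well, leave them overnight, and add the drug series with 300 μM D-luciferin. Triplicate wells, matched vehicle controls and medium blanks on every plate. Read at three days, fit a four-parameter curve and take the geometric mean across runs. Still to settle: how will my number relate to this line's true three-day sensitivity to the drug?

Let's first ask whether we are measuring the same line in all four runs. They span about six weeks, or roughly twenty doublings. Blasticidin selects for the luciferase vector, so the P450 vector could in principle be lost or silenced while the cells stay bright. However, artificial chromosomes have centromeres and segregate much like native ones, and CAG expression from them is generally durable. To lose half the P450-positive cells, we would need a loss of about 3% per doubling, well above what we'd expect. Modest luciferase drift cancels against each plate's vehicle wells. A large effect of culture age is therefore unlikely, and it would show as a trend across the four IC50s.

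Next, does light follow viable cells? Acetaminophen will probably require millimolar concentrations, so some direct effect on luciferase or on light per cell is conceivable. To move the midpoint substantially, it would have to dim living cells by tens of percent near the IC50. We have no specific evidence of that, whereas three days at these concentrations readily slows growth and injures HepG2. Reading shortly after dosing would expose direct inhibition at little cost. Luciferin is in large excess over consumption, and its slow decay is shared with the controls.

We might also worry that these P450s activate acetaminophen less effectively than a liver does, especially if CYP2E1 is absent. That would limit extrapolation to hepatocytes, but it is part of this line's real sensitivity, which is what we are measuring.

So we should expect the geometric mean to be a fair estimate of this line's three-day IC50, within ordinary run-to-run variation. We should extend the series to a few tens of millimolar to bracket the midpoint, and describe the result as combined growth inhibition and cell loss under these conditions.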